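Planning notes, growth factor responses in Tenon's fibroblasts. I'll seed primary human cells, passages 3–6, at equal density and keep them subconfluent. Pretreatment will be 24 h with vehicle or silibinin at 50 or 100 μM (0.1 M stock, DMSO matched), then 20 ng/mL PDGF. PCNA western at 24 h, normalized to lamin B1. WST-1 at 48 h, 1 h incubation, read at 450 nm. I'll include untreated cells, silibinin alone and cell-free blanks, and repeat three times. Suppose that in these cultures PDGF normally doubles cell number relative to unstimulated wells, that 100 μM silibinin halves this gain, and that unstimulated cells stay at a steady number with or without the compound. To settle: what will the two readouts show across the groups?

I'll set the final number of unstimulated cells to 1. PDGF takes that to 2, and halving the gain gives 1.5 with 100 μM silibinin, which is a 25% drop from PDGF alone. The question is whether the readouts will follow those numbers.

Could I be mistaking killing for growth inhibition? Toxicity would have to remove about a quarter of the stimulated cells to explain the whole difference. Yet unstimulated cells hold steady with the compound, which rules out general killing on that scale. Death confined to cycling cells is conceivable, but nothing here points to it, and DMSO is matched at only 0.1%. A look for rounded or detached cells is a reasonable check.

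WST-1 measures reducing activity, so I also wonder whether silibinin could reduce the dye directly or change metabolism per cell. To hide the inhibition, it would need to add signal equal to half an unstimulated well. That seems unlikely in one hour for a flavonolignan that is a fairly modest reductant. Putting compound in the cell-free blanks checks the chemistry, and the silibinin-alone wells would expose a substantial metabolic shift. Subconfluent cells and a short incubation should keep the signal roughly proportional to number.

I therefore expect both readouts to show PDGF stimulation that silibinin partly suppresses. Blank-corrected WST-1 at 48 h should be roughly 1 for untreated, vehicle and silibinin alone, 2 for PDGF, and 1.5 for PDGF plus 100 μM, with 50 μM probably between 1.5 and 2. PCNA relative to lamin B1 at 24 h should follow the same order: low without PDGF, highest with PDGF alone, and reduced by silibinin, more at 100 μM, while probably staying above baseline. Its fold changes needn't match WST-1, because it reflects cell cycle entry per unit of nuclear material and precedes most of the increase in number.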